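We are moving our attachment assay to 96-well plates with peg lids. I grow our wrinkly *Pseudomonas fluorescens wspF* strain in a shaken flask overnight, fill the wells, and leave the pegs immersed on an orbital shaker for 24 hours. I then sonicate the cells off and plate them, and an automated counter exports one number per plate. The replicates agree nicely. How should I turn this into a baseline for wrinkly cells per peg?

Open the plate images before using that export, because your counter pools colonies regardless of appearance. Your schedule is long enough for smooth derivatives to become common, most likely through suppressors of costly matrix production. Growing on a peg is no proof of being wrinkly, and wells filled from one flask can agree while sharing the same bias.

Replace the single flask with at least three, each founded by its own wrinkly colony. Break up aggregates and plate each culture as you fill the wells. Classify those colonies and the peg colonies by eye, using age-matched wild type as your guide. Inspect the suspensions for leftover clumps, and restreak a few smooth colonies to confirm that they breed true.

Your baseline, in colony-forming units, is wrinkly colonies × dilution factor × recovery volume / volume plated. Record beside it the total and the percentage smooth entering and leaving the assay.

For planning, allow for one or two smooth colonies in every five. That allowance is poorly established and borrowed from beads, so let your paired platings replace it.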